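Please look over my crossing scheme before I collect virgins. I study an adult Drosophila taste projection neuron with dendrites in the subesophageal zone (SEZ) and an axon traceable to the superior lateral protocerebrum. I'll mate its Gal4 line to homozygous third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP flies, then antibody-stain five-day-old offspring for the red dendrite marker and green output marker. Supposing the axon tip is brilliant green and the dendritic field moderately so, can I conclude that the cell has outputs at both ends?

Add a cross between your reporter stock and flies that carry no Gal4. In adult brains, this stock yields green SEZ staining with different taste projection neuron drivers, no matter whether the cells have dendrites or terminals there. Stray expression of the green reporter is the probable explanation, although it hasn't been pinned down. More offspring from your present cross cannot reveal the source.

1. Collect several five-day-old control offspring. They will carry one reporter copy, like your experimental flies. Don't substitute the homozygous parents, which carry two.

2. Dissect and stain both groups together, and use identical laser power, gain and display settings. Give the controls the full antibody treatment. A sample without primary antibody does not test for unwanted GFP expression.

3. Compare matching SEZ locations. If the controls show the pattern, label it background and consider only signal clearly beyond their range, or try a different reporter. Don't write off the entire region, because it can hold real terminals too. If the controls are blank, expression without Gal4 is not your explanation, but other driver-labeled cells and marker spilling into dendrites remain candidates.

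4. In either case, follow up any remaining dendritic signal. Start by trying a membrane label in a third color, preferably in single-cell clones. Step through single optical sections and check that the green spots follow your neuron's branches.

5. See whether an independent release-site marker, such as tagged Bruchpilot-short, labels those same branches. Run a no-Gal4 control for it as well. Accept the green as evidence of local output only if it passes both this test and the membrane test.

Strong green on the traced axon needs none of this, since that reading does not rest on the SEZ. For now, report SEZ input and protocerebral output, mention the green near the dendrites, and hold back the claim of outputs at both ends.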